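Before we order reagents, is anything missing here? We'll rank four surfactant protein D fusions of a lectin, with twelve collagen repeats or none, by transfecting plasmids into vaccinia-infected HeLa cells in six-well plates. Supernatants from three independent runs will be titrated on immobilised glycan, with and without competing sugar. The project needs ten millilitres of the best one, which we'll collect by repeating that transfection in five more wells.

Nonspecific sticking would be the usual objection, and the competing sugar already controls for it.

Choosing a producer from a quick screen does raise another question, since rankings can shift when production uses a different route. With these scaffolds, collagen-containing leaders can express poorly from a recombinant's genome and lose to a collagen-free fusion with a linker. The mechanism is unknown, so anyone making recombinants should build both and let their output decide.

That reversal requires a move into the genome, and your cassette never makes one. Your ten millilitres will come from the same plasmid, cells and well format as the screen, so you are already measuring the production process. Order the reagents, pick the design with the highest reproducible sugar-sensitive binding per volume, whether or not it has collagen, and transfect your five wells.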